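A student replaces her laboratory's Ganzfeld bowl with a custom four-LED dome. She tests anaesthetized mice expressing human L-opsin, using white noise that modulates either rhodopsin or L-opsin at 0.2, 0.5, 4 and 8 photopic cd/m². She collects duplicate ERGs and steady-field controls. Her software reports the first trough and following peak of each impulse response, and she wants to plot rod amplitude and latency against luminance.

**1. Why might the software's values mislead her?**

At 4 and 8 cd/m², the rhodopsin response may be positive near 15 ms and negative near 40 ms, mirroring the cone response at almost full size. The software would label the inverted P1 as a rod N1.

**2. What should she do before plotting?**

She should cross-correlate against pigment excitation and classify each rhodopsin waveform using three references: the processed steady-field noise, the 0.2 cd/m² response and the negated L-opsin response at matching luminance. Correlations must retain their sign. Only levels shaped like the dim rod response enter her curves. Inverted levels are shown apart, unflipped, and never counted as zero.

**3. Would inversion mean that the new dome is miscalibrated?**

It would not prove that. A small silencing error is unlikely to generate so large a response, although wrong assumptions about pigment spectra or pre-retinal filtering remain possible. Evidence across laboratories is mixed, so she should review those assumptions and check whether both duplicates show the reversal.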